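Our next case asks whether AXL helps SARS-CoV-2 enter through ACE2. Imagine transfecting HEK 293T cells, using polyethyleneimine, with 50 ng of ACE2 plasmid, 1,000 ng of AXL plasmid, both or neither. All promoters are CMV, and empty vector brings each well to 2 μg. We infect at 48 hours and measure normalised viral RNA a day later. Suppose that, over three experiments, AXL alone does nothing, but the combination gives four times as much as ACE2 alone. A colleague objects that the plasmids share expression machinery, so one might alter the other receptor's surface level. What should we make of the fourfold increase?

The objection turns on the direction and size of any change in ACE2. At 50 ng of plasmid, ACE2 is probably limiting, so its surface level matters. However, competition from 1,000 ng of AXL plasmid for transcription, translation or membrane trafficking should lower ACE2 and mask enhancement. Explaining the result by abundance would require ACE2 to rise, roughly fourfold if the response is proportional, which competition is unlikely to cause.

Polyethyleneimine and filler DNA also affect delivery, cell health and endosomes. With every well receiving 2 μg of DNA at the same reagent ratio, those effects are shared. The empty vector makes no comparable protein, so it should burden the ACE2-only cells no more than the AXL plasmid would.

AXL itself is a signalling kinase and could influence replication after entry. RNA at 24 hours cannot exclude this, but AXL's established ability to capture enveloped particles through Gas6 and phosphatidylserine makes entry the simpler explanation.

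The fourfold increase is therefore reasonable evidence that AXL enhances ACE2-dependent infection, probably by aiding attachment or uptake, while being insufficient alone in these cells. Surface ACE2 staining would answer the colleague directly, but shared machinery is more likely to have understated the effect than created it.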